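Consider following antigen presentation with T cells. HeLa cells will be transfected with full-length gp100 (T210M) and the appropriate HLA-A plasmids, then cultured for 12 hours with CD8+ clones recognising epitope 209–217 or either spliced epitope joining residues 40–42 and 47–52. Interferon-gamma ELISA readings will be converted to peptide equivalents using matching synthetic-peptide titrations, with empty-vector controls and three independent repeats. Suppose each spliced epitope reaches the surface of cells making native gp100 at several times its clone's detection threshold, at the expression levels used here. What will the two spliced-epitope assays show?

What I need to work out is whether the construct will behave like native gp100 for these two epitopes, since native protein is stated to supply both at several times the detection threshold. The only difference is methionine in place of threonine at residue 210. That improves an HLA-A2 anchor in the 209–217 peptide and could alter cleavage nearby, so I wouldn't treat that epitope's signal as native.

Could it also alter the spliced epitopes? They come from residues 40–52, about 160 residues away, and their sequences and flanks are untouched. Proteasomal cutting and splicing depend mainly on local sequence, so a distant substitution would have to act through the protein's overall expression, folding or turnover. To lose either signal, it would need to cut the supply several-fold. A modest shift is possible, but I see no reason to expect that much from this single change. Nor should the better-binding 209–217 peptide crowd them out, since the spliced peptides use other HLA-A molecules and one improved binder is a tiny share of the cell's peptide traffic.

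With the matching HLA supplied, twelve hours is ample for the clones to release measurable interferon-gamma. I therefore expect both spliced-epitope assays to be clearly positive over the empty-vector controls, with peptide equivalents close to those native gp100 would give, at several times each clone's threshold. The two raw ELISA readings needn't match, because the clones may differ in sensitivity, so each should be read against its own titration.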